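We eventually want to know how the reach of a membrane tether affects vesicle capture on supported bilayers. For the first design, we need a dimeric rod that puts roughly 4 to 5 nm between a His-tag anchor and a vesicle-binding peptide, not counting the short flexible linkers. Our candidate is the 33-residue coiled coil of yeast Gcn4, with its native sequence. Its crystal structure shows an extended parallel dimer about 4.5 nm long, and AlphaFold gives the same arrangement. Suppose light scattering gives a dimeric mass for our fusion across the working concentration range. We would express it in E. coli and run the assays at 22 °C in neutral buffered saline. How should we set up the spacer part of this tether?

A coiled coil rises about 0.15 nm per residue, so 33 residues, allowing for slightly frayed ends, fit your 4 to 5 nm target. Because the helices are parallel, both amino termini sit at one end. Putting the tag and peptide at opposite termini therefore separates them by the whole rod.

Concentration is the obvious way to lose that structure. A short zipper separates and unfolds when sufficiently dilute, while a very concentrated fusion might aggregate through its peptide. AlphaFold would not settle either point, but a dimeric mass across your working range puts you between those extremes. Rinsing the bilayer should not undo this, since anchored chains remain locally concentrated. I see no need for a disulfide or a redesigned core, and core changes could favour trimers or tetramers.

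Considerable warming would melt the zipper, but 22 °C in neutral saline should be comfortable. Expression in E. coli is also unlikely to cause trouble, since folding needs no modifications. Using only the zipper leaves out the basic DNA-binding region, which might otherwise stick to acidic lipids.

The linkers need some restraint. With none, the ends could be cramped, while long ones would contribute as much reach as the rod. Even with short linkers the rod can tilt, so 4.5 nm describes the spacer's length rather than its height above the membrane. Surface density matters too, because capture should rise with coverage and then level off, potentially hiding the reach effects you eventually want. Each dimer also presents two peptides, so later designs should keep that valency.

I would use the native 33 residues unchanged, with the His tag at the amino terminus, the binding peptide at the carboxyl terminus, and about three flexible residues at each junction. As the one precaution, hold tether density constant at a level where capture is below its plateau. I am confident this is a sound spacer for your first design.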